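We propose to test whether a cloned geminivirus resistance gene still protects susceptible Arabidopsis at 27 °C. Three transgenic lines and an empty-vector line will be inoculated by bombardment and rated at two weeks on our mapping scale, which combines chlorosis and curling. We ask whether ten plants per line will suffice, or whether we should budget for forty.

Reviewer's comment: Interference with Agrobacterium delivery is no concern, since you use bombardment. However, your sample size rests on one rating for two responses, and an unchanged response pulls such a rating toward no effect. Memory research has a similar problem: when a demonstration is hidden, a minority copy even its failed choices, for unknown reasons, and the average suggests mild general forgetting. Here, persistent curling could make a working gene seem defeated by heat, even with forty plants.

One gene can leave curling nearly untouched while suppressing chlorosis and cutting viral load tenfold or more. Budget for ten plants per line, which can reveal large effects, and add your usual temperature as a reference. Score the symptoms separately, test each against empty-vector plants at the same temperature, and spend the savings on qPCR. Reproducibly lower virus with one milder symptom counts as protection, however far short of the donor it falls.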